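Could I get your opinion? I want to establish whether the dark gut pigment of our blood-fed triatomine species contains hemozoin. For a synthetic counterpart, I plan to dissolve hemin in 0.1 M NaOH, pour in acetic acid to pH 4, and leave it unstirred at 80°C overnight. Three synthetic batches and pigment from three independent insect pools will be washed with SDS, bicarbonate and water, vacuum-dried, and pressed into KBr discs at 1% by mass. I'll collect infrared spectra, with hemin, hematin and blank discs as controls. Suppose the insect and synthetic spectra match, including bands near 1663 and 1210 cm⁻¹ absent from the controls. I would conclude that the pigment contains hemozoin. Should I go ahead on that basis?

Let's start with what the two bands mean. In hemozoin, a propionate group of one heme binds the iron of its partner, giving carbon–oxygen stretches near 1663 and 1210 cm⁻¹. Hemin and hematin lack that link. Heating hemin in acidic acetate should produce beta-hematin, the synthetic equivalent. Without stirring, conversion may be incomplete, but the washes remove unconverted heme and residual acetate.

Our insect material brings something the standard lacks, namely protein from blood and gut. Its amide I band, at roughly 1650 cm⁻¹, could imitate one marker. However, SDS removes most protein, and any remainder would give a broad band with an amide II partner. It would not reproduce the sharp 1210 cm⁻¹ band and the rest of the fingerprint we require to match.

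Could we create hemozoin during preparation? That deserves thought because the hemin and hematin controls apparently skip the washes, and detergents can promote crystallization. But that conversion is favoured by acid, and only our synthetic material meets acid and heat. Bicarbonate dissolves loose heme, leaving little to convert during drying. Pressing into KBr is shared with the controls, so bands caused by pressure or the salt should appear there too. Moisture absorbs broadly near 1640 cm⁻¹ and cannot explain the pair.

Natural and synthetic crystals may also differ in size and in how much survives washing. Those differences would matter if we were estimating the fraction of gut heme held as hemozoin, but we are claiming only its presence.

None of these risks seems likely to produce a false match, so we should go ahead as planned. If the spectra agree as described, we can be quite confident that the pigment contains hemozoin.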